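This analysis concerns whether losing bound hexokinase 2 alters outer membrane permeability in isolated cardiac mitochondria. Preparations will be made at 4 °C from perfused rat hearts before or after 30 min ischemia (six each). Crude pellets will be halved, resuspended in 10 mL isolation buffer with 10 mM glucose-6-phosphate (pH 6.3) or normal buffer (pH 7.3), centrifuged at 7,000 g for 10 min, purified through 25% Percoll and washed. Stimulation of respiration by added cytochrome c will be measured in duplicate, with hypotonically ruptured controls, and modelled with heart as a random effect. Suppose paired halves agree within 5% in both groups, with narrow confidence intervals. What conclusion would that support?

A null result is informative only if the halves differ in bound hexokinase 2, so the first question is whether one cold wash removes enough. Glucose-6-phosphate at 10 mM far exceeds the concentration needed to bind the enzyme and promote release, and its combination with mild acidity mimics the conditions that detach it during ischemia. Cold slows release, but exposure continues through the spin, and dilution and purification carry away freed enzyme. Removal would have to be slight to erase the contrast, whereas substantial, incomplete depletion is likelier. Ordinary isolation buffer and Percoll generally leave hexokinase bound, so the controls should retain it.

Percoll could also hide damage by discarding injured mitochondria after treatment. However, it separates by density and size, and outer membrane permeabilization without matrix swelling changes these little. Grossly swollen organelles may be lost, but concealing an effect would require removal of nearly all the newly leaky ones. The acid and sugar phosphate are washed out before respiration is measured, and the ruptured controls establish that the assay can respond.

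The result would therefore support the conclusion that substantial loss of bound hexokinase 2 is not sufficient by itself to make the outer membrane appreciably more permeable to cytochrome c in these isolated mitochondria. The preischemic pairs provide the stronger evidence, since ischemia will already have removed some enzyme, and an immunoblot of the final pellets would quantify the depletion tested. A contribution in intact hearts, alongside calcium loading or cytosolic proteins, would remain possible.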